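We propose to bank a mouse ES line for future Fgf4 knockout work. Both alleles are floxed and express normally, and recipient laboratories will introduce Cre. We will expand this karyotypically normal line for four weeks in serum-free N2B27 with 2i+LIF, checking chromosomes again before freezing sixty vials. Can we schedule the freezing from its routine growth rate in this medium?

Aneuploidy is the usual objection to a long expansion, but the chromosome checks at both ends address it.

The schedule relies on an engineered line holding its pace for weeks in defined medium, where losing an apparently dispensable gene can prove costly. Fgf4-null cells can slow severely in serum-free 2i+LIF despite the MEK inhibitor, for unknown reasons. That is why they are kept with 10% fetal bovine serum until at least a day before experiments.

That problem, however, requires the gene to be lost. These cells will meet no Cre before banking, so they will make FGF4 throughout. I support the schedule as written. Use the routine fold expansion to work back from sixty vials, grow the cells in ordinary serum-free 2i+LIF, and book the freezing day accordingly.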